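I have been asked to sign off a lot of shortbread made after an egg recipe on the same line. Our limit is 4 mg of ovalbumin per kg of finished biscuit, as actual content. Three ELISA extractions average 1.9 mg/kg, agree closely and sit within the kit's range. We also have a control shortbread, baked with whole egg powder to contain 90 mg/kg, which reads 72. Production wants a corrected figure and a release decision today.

An ELISA reading reflects only the protein that comes through baking and extraction in a form the antibodies recognise. That fraction can shrink with concentration, even with an identical recipe and bake. For egg in biscuits, it may be about 80% near 100 mg/kg and only 35–40% at a few mg/kg.

My control would give 1.9/0.80, or about 2.4 mg/kg, but that could be half the truth. The lot fails if recovery is below 1.9/4, about 48%, which is plausible, so I will hold it. Agreeing extractions show only precision, and the kit's standards were never baked in shortbread.

I need to measure recovery around 4 mg/kg.

1. I will bake a blank and references at roughly 2, 4, 8 and 20 mg/kg, adding egg powder to the dough as a diluted premix so that it spreads evenly.
2. I will calculate each true concentration as ovalbumin added divided by finished biscuit mass, which allows for baking loss.
3. I will extract every level several times alongside the lot and divide each mean reading by its true concentration. A single factor is acceptable only where these recoveries are flat.
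4. Otherwise, I will find the reference readings y1 and y2 on either side of my reading y, with true concentrations c1 and c2, and calculate content as c1 + (y − y1)(c2 − c1)/(y2 − y1). I will not extrapolate below the lowest reference.
5. I will check the curve with an independently prepared 4 mg/kg reference, and release only if the lot reads below it by more than the measurement uncertainty.

Routine LC-MS/MS may be too insensitive to settle this. The evidence for the decline is narrow and its cause unknown, so those rough percentages justify the hold, while the certificate must rest on my own references.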